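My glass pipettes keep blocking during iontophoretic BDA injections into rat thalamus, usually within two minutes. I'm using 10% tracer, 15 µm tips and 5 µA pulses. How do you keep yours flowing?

My best bet is that tracer is concentrating and plugging the tip, which happens readily with 10% BDA at 5 µA. I'd try 5% BDA, a 20 to 25 µm inner tip diameter and 2 to 3 µA positive current, 7 seconds on and 7 off, for 15 to 20 minutes.

To identify the cause, look at a blocked tip under the microscope, then try passing current with it in saline.

1. A clear plug suggests aggregated or dried tracer. Dissolve the BDA in 0.01 M phosphate buffer, spin for five minutes at about 10,000 g and load only the supernatant. Fill just before use and keep the tip wet until insertion.
2. Red or cloudy material suggests blood or tissue collected on the way down. Open the dura fully, nick the pia, rinse away blood and descend at about 1 mm per minute.
3. A gap in the fluid means a bubble has broken the circuit. Backfill filamented glass, tap out trapped air and keep a freshly chlorided silver wire immersed but clear of the taper.
4. A clean tip suggests an electrical problem. Check that the return lead contacts moist tissue and watch the compliance indicator. Driving 5 µA through 20 megohms takes 100 V, so a source that runs out of voltage can mimic a block.

If the current falters during an injection, reverse polarity for a few seconds or withdraw about 50 µm. Change the pipette if two attempts fail, and have several spares pulled and measured. Avoid clearing it with pressure in the brain, since the sudden bolus can flood neighbouring nuclei.

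Should blocking persist, pressure inject 30 to 50 nl over five to ten minutes, accepting a somewhat larger site. With either method, wait ten minutes before withdrawing to limit labelling along the track.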